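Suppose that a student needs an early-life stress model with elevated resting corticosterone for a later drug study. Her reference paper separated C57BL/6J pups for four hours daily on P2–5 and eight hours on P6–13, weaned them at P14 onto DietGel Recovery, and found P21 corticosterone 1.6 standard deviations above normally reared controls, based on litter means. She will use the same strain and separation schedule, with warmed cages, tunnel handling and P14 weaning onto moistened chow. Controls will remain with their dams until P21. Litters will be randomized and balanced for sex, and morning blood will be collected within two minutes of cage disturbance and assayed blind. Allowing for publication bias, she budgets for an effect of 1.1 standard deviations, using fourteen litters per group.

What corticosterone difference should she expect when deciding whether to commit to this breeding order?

An effect size belongs to the whole treatment that produced it. The reference pups experienced separation, early weaning and a week on DietGel Recovery, whereas their controls had milk and access to ordinary food. Our student is keeping the first two ingredients and changing the third, so we need to ask whether the food could have contributed to the result.

It could. DietGel Recovery is a water-rich supplement intended for short-term support, with much less protein and energy per gram than chow. A pup at P14 is growing rapidly and has small reserves. If the gel was its only food, it may have been undernourished by P21, and corticosterone rises during an energy shortage to help maintain blood glucose. Some or most of the reported elevation might therefore have been nutritional. Moistened chow, provided the pups eat it well, could remove that stimulus. Separation and early weaning may still raise corticosterone, but the reference comparison cannot tell us by how much.

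Several other suspects can be set aside. Both studies work at the level of litters, so littermates are not inflating the sample size. Collection within two minutes should precede most of the hormonal response to disturbance, and morning sampling limits circadian variation. Randomization, sex balance and blind assays address the other obvious biases.

It is tempting to think that reducing 1.6 to 1.1 already covers the uncertainty. However, that discount allows for an exaggerated estimate of the same treatment, and she may be giving a milder one. Fourteen litters per group provides about 80 percent power at 1.1 standard deviations, but only about 25 percent at 0.5. Restoring the gel would not necessarily serve her either, because her drug study might then be treating the consequences of underfeeding.

She should expect a difference below 1.1 standard deviations, with nearly zero a real possibility. We can be moderately confident of that direction, but have no sound basis for a precise figure. She should hold the full order and first run a few litters per group on her own protocol, recording weight gain alongside P21 corticosterone. That will give only a rough estimate, so she should commit only if it points to a large elevation in pups that are growing adequately.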